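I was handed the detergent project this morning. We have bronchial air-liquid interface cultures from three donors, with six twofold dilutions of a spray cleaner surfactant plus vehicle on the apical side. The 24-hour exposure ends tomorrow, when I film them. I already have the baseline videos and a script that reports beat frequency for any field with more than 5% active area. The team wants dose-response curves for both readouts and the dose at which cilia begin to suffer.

A surfactant could kill the top-dose inserts. Would the script notice? Not reliably, since its area check uses the same fluctuations as its frequency estimate. Both can rebound in dead tissue and make a lethal dose look mild.

I therefore need survival data from these very inserts. Tomorrow I will collect basolateral medium for LDH, film, wash, read resistance, run resazurin and fix representative inserts. Viability is 100 × (sample − blank)/(vehicle − blank), matched by donor and run.

I will call an insert destroyed if viability is under 50% and high LDH, barrier collapse or cell loss agrees. That cutoff is unvalidated, so I must check pilot sections before locking it. Resistance or LDH alone won't do, as injured tissue can survive.

Destroyed inserts leave both fits, however good their videos look, and get reported as cytotoxic. Survivors keep their low areas, but contribute frequency only with visible beating above noise. I will refit at 30%, at 70% and with everything included. If too few doses remain, I will just bracket the effect dose.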